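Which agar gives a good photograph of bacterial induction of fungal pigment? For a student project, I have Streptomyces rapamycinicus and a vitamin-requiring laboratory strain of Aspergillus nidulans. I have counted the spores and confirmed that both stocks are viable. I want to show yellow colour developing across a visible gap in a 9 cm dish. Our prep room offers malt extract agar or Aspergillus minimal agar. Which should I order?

Best answer: Neither should fill the dish. The colour shows clearly in wispy mycelium, and even the minimal recipe grows too much fungus, probably spreading the inducer too thinly.

Order agar made with KCl (0.52 g/L), KH₂PO₄ (0.815 g/L) and K₂HPO₄ (1.045 g/L), leaving out carbon and nitrogen sources. Replace two 15 mm discs with food: minimal agar plus your vitamin for the fungus, and M79 agar for the bacterium. Seed each disc and incubate at 30°C for around a week. Photograph the hyphae crossing the unfed gap. The ideal spacing is unknown, so try a few.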